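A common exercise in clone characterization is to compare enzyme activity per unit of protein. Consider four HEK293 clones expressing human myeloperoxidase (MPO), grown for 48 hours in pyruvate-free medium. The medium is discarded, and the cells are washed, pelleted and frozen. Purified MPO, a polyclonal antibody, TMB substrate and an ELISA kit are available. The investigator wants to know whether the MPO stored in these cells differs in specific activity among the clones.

Dividing activity by antigen is appropriate here. That ratio becomes misleading when MPO has been secreted and has spent hours in culture medium, where hydrogen peroxide inactivates a different share for each line. Such experiments need catalase during culture. These samples, however, are washed cells, and the question concerns the enzyme inside them. Catalase in the medium does not improve intracellular specific activity, so the existing pellets can be analyzed as usual.

1. Lyse similar numbers of cells on ice, using the same buffer and protease inhibitors for every clone. Confirm with purified MPO that the buffer is compatible with both assays. Process untransfected cells alongside them to establish the background.

2. Centrifuge the lysates to remove debris, and prepare several dilutions of each.

3. Coat high-binding plates with polyclonal anti-MPO at 2 µg/mL and block them. Add the lysates, allow the enzyme to bind, and wash away the other cell components. Develop with TMB for 30–45 minutes.

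4. Determine total MPO by ELISA in separate wells, since the activity reaction can destroy antigen.

5. Read both assays against the same purified MPO, covering roughly 4–250 ng/mL for activity and 0.5–30 ng/mL for the ELISA. Use only readings within those ranges, and correct for dilution.

6. Calculate relative specific activity (%) as 100 × active MPO / total MPO. Compare the clones using independently grown cultures as replicates.

A reproducible difference means that the cellular MPO of one clone is more active per unit of antigen than that of another. Lysates contain precursors as well as mature enzyme, so such a difference may reflect processing or heme incorporation. Report the result as intracellular specific activity, which is the quantity the investigator set out to compare.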